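How much function survives a disabling mutation? The Y512A variant of the chloride channel CLC-0 supposedly has its slow gate fixed open, leaving only the fast gate to study. The slow gate nevertheless closes often, and its briefer closures are mistaken for fast ones.

In the yeast proteasome, a protein-degrading machine, three-residue tails help fasten the cap to the core. Trimming one residue from the Rpt2 tail leaves the assembly apparently stable, possibly because the rest still grips. Removing all three exposes the tail's contribution. In each case, a partial change is mistaken for total loss.

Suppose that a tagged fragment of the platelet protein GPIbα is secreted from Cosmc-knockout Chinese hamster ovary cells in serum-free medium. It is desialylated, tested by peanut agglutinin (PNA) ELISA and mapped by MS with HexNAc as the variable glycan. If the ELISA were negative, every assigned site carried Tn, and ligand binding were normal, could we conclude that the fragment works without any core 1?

This conclusion also equates impairment with removal, although whatever is left in place may keep working. Cosmc encodes a chaperone. The synthase, C1GALT1, remains, like the stump of the tail, and some may fold without help. Unlike the channel's stray closures, its products would go uncounted, so the fragment would look more uniform than it is.

Human COSMC knockouts can yield minor core 1 detectable by MS despite a negative PNA test. Results are mixed between laboratories, and in hamster cells this is a suspicion to test.

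Search again with both HexNAc (+203.0794 Da) and Hex1HexNAc1 (+365.1322 Da), permitting mixtures on one peptide. Genuine hits should lie 162.0528 Da above the all-Tn form and give an ion at m/z 366.140. To claim binding with no core 1 at all, make the fragment in a C1GALT1 knockout, verify its glycans and repeat the assay.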